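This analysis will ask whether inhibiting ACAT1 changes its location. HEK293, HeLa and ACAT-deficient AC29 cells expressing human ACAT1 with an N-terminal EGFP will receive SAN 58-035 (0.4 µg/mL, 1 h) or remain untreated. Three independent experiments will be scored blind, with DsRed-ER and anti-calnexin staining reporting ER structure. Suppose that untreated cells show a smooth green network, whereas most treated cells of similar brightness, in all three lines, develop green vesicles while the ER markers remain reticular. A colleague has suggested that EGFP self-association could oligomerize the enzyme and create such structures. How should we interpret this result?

The measured signal begins as EGFP fused to a multipass enzyme inserted into the ER membrane. The smooth network in untreated cells shows that the fusion reaches the expected compartment without visibly aggregating. Over one hour, little new EGFP can be made and matured relative to the existing pool, so the vesicles must largely contain protein that was already there. Cleavage could separate tag from enzyme, but the N-terminus faces the cytosol, so released EGFP would give diffuse cytosolic and nuclear fluorescence. That would not explain the vesicles.

The fusion could instead stay in the ER while the membrane itself fragments or stacks. This is where the colleague's suggestion has force, because weak EGFP dimerization can zip membranes into whorls, and ACAT1 is already oligomeric. However, that artefact depends strongly on expression level and should also appear in equally bright untreated cells. Such structures also generally contain other ER proteins, whereas here both a luminal marker and calnexin are left behind in a normal network. To explain the result, tag association would have to be silent before treatment, be triggered by the drug in three cell backgrounds, and exclude both markers. A contribution is possible, but it is unlikely to be the main cause, and repeating with monomeric A206K EGFP would test it directly.

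At the final step, fluorescence becomes a score per cell. Bright puncta are more conspicuous than protein remaining in the network, so the score gives the proportion of responding cells and does not measure the fraction of enzyme moved.

The result is best read as inhibitor-induced redistribution of tagged ACAT1 into vesicular structures without general ER disruption. The AC29 response shows that endogenous ACAT is unnecessary. Whether these structures are detached vesicles or specialized ER subdomains, and whether the native enzyme behaves identically, remain separate questions.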